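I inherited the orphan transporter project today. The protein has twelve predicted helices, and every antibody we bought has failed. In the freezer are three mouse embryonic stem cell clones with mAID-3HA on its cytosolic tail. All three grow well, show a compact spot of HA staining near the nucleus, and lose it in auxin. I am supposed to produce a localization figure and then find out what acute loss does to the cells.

My instinct is to add a Golgi marker and finish the figure. But that would only locate the fusion. If the degron stalls it in transit, all three clones would agree, and a trickle reaching the real destination could explain their health. I don't know how likely that is in mouse cells, so I have to look.

What I need most is a 3HA-only knock-in. I can reuse the parental cells, guide and donor, dropping just the degron. That line will supply the figure.

I'll stain it beside untreated degron cells with Golgi, endoplasmic reticulum, endosome and surface markers, covering different cell-cycle stages. For each cell I'll calculate masked signal over total, both background-corrected, using clone differences as my yardstick. I also want long exposures and a side-by-side blot for altered processing.

If the patterns diverge, I'll lean toward 3HA and verify it by tagging another position. The frozen clones can still do the depletion, provided they otherwise behave normally, a degron-free copy rescues and siRNA reproduces the phenotype.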